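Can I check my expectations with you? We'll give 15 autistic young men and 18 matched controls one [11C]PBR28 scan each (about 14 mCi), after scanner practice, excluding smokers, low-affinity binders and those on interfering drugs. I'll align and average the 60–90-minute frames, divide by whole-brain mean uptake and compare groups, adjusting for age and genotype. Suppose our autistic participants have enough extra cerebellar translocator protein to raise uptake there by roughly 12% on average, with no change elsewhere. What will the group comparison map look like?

Let's ride along with the tracer. Within minutes of injection it enters the brain, where it repeatedly binds to and leaves translocator protein while the liver clears it from blood. In a cerebellum with extra sites, it lingers longer. By 60–90 minutes, three to four and a half carbon-11 half-lives have passed, so counts are lower and some signal comes from metabolites, but both groups share those limits. The protein's abundance should barely change during the wait, so we are still measuring the state we care about.

Could the tracer have a different journey on another day? Stress, plasma binding and clearance vary, but they mostly scale uptake across the whole brain, which our division cancels. The remaining session noise is roughly a few percent. Even allowing a rough 7% total spread between people, the standard error of our group difference is about 2.5%. Chance would need to supply around four times that to erase the effect, so one scan each is reasonable.

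Our cerebellar molecules also count in the denominator. If the cerebellum supplies roughly a tenth of brain signal, its 12% rise lifts the mean by 1.2%. We then get 1.12/1.012, preserving nearly all the contrast.

So we expect a cerebellar increase of about 10–11% in the autistic group, softer at the edges and probably significant, although not necessarily in every voxel after correction. The rest of the brain should read about 1% lower through normalization alone, generally too little to appear on the thresholded map.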